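To test whether certain neurons drive a behaviour, fly geneticists silence them with tetanus toxin and give control animals an inactive version. That version can itself weaken larval attraction to pheromones, possibly through indirect toxicity. Taken as normal, these controls understate the deficit, so animals expressing neither version are needed too.

The general difficulty is that a control built with the same machinery as the treatment can suffer some of the same damage.

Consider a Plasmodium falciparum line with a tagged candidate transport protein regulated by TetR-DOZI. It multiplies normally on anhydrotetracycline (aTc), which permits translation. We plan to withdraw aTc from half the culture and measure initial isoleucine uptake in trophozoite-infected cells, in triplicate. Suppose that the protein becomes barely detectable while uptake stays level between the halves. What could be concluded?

Both halves are engineered, so any harm done by the engineering drops out of their comparison. The half on aTc resembles the larvae with inactive toxin, and the withdrawn half resembles the silenced larvae. Nothing represents an ordinary animal. If transport is already reduced, probably because aTc restores translation incompletely, the protein will look less important than it is.

Level uptake therefore cannot show that normal protein levels are unnecessary. Even in a thriving line, both arms may be defective.

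Measure uptake per cell in the stage-matched, unmodified parent, with and without aTc. First calculate B, engineered over parent, both on aTc. Then calculate W, withdrawn over maintained, within the line. Provided aTc leaves the parent unaffected, B × W is the fraction of normal activity remaining. If B were 0.5 and W were 1, half the transport would be missing from both arms. Report all three quantities with confidence intervals.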